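A cholesterol efflux assay measures how well serum draws cholesterol out of cells. With human serum, a substantial share leaves through the transporter ABCA1. Expecting the same of mouse serum overstates that share severalfold, possibly because mouse serum has less of the particle that accepts the transporter's cargo.

An allergen assay estimates the egg in a biscuit, with a correction for what it misses. For unknown reasons, it misses proportionally more at trace levels, so a correction from an egg-rich reference understates traces. In both assays, a proportion belonging to one kind of sample gets imposed on another.

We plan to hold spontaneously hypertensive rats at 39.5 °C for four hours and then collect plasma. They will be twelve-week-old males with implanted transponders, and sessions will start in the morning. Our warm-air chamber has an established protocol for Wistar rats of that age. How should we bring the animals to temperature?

The available protocol was fitted to other animals, and copying it would assume that their response is universal.

| Case | Source | Destination | Assumed constant |
|---|---|---|---|
| Efflux | Human serum | Mouse serum | Transporter's share |
| Allergen | Rich reference | Trace sample | Fraction detected |
| Heating | Wistar | Hypertensive strain | Gap between body and air |

If the new rats run further above the air, the Wistar setting will overheat them. That is only a suspicion in rats, but mice give good grounds for it. C57BL/6J mice need a chamber at 38.5 °C to hold 39.5 °C, whereas C58/J mice need 33.5 °C and exceed 40 °C at the higher setting, despite resting cooler.

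Unlike an assay error, overheating cannot be corrected afterwards, so approach from below. Pilot two or three rats at about 5 °C under the Wistar setting, with stopping limits agreed with your veterinarian. Read temperatures every five minutes until stable, and add 0.5–1 °C only after a plateau below target. Accept the setting when every rat stays within 39–40 °C throughout.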